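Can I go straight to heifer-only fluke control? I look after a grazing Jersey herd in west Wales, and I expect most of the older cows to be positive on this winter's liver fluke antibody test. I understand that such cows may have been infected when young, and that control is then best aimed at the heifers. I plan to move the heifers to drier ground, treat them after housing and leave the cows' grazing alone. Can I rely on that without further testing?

No, check your own cows first. Old positives without evident adult transmission occur in some heavily infected, mostly Holstein herds in Denmark, probably because flukes acquired by heifers survive for years untreated. Your Welsh Jerseys could also be picking up fluke as adults, and neither antibody levels nor dung tests alone will date their infections.

Write down where each age group has grazed and when it was treated, including heifer years and dry periods. Before turnout, find as many seronegative, untreated cows as you can, since a handful can miss light transmission. Include some bound for the dry-cow field, and follow negative heifers too. Retest them all about four weeks after housing, which gives antibodies time to appear.

If heifers turn positive and cows do not, your plan is the first thing to try. Keep retesting negative cows, especially after wetter summers. If cows turn positive as well, use their grazing and fresh-forage records to trace the exposure, and extend control to them and the fields they graze.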